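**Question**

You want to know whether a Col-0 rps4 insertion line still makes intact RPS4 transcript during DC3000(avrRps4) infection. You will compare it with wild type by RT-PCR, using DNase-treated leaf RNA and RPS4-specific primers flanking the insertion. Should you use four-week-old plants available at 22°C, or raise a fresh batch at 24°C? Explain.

**Model answer**

Genomic DNA contamination is the usual worry, but DNase treatment addresses it.

Comparing a mutant with wild type can mislead when a second pathway maintains whatever is measured. With bacterial counts, an rps4 knockout can look resistant at 22°C yet fully susceptible at 24°C, partly because SNC1 compensates in the cool. Findings differ among laboratories, so growth assays need a local check across temperatures.

Such masking requires another source of the measured signal, and here there is none. SNC1 may restrict bacteria, but it cannot supply RPS4 transcript from a disrupted gene. Use the 22°C plants, with the usual reference gene and no-reverse-transcriptase control. A product of the expected size in wild type, absent from the mutant, indicates loss of the intact transcript.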